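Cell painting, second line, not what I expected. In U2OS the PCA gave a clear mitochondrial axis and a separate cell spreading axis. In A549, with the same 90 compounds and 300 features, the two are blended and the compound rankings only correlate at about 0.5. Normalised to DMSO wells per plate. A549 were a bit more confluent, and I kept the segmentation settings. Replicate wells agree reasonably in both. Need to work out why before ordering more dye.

The blending may just be PCA rotating two axes of similar variance, which would also lower the ranking correlation. Confluence and segmentation are the next suspects, and you can check all three without dye.

1. Project the A549 profiles onto the U2OS loadings, using identical features and scaling, and rerank. If agreement approaches your replicate agreement, use those shared axes. Calculate replicate correlations on these same scores, since reliability of 0.6 to 0.7 leaves little room above 0.5.
2. Overlay masks on about 20 A549 fields, including crowded ones. A549 cells are smaller and pack tightly, so U2OS settings can merge cells or misassign mitochondria. If so, retune diameter and thresholds and extract again.
3. Plot both scores against cell count. Crowding restricts spreading and compacts mitochondria, coupling the two. If both track density, even in DMSO wells, compare cells with similar neighbour counts. Also rerank without strongly toxic compounds, which can dominate both axes.

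If the difference survives all three, it is probably biological, which is plausible given the lines' different metabolism and A549's constitutive NRF2 activity. Confirm it with one plate of A549 at three seeding densities, using DMSO and about eight compounds, including discordant ones, a mitochondrial poison and an actin disruptor. If it persists at matched confluence, analyse the lines separately.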